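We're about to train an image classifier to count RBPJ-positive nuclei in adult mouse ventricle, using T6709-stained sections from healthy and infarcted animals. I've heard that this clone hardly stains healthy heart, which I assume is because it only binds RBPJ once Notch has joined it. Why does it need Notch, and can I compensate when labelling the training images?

Lowering the threshold is the usual first move, but it risks teaching the classifier background. T6709 is nearly blank at rest and strong after infarction, while total-RBPJ staining barely changes. Forced Notch activation also brings it up, making your explanation the leading one, though plain low sensitivity would fit too. Labs' findings disagree, so compare it with Cell Signaling's rabbit total-RBPJ monoclonal on adjacent healthy sections, with no-primary and, if possible, knockout controls. Unless T6709 also stains those nuclei clearly and specifically, train on the rabbit antibody's images.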